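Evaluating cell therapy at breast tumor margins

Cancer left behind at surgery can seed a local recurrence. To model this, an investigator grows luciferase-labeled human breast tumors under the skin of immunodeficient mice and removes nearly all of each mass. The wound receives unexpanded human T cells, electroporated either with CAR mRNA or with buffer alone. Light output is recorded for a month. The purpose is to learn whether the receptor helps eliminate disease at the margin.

The primary comparison should come early. Unexpanded T cells lacking a CAR can eventually clear most or all tiny subcutaneous remnants, leaving one-month remission little room to improve. Image after surgery and on days 2, 4, 6 and 8, then compare changes in log signal against same-donor mock cells. Transient CAR activity tends to precede background regression. About five days of expansion may also lower that background. Because the evidence is thin and comes from glioblastoma, pilot receptor duration and mock regression with your own tumor and cells before fixing the window.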